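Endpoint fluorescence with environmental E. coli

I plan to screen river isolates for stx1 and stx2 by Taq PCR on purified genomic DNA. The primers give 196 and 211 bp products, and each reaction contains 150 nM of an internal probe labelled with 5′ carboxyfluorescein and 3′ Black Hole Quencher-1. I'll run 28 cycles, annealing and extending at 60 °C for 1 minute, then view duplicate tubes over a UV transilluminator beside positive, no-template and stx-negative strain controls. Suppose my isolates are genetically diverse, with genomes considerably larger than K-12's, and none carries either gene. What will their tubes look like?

A hydrolysis probe stays quenched until it binds its complementary sequence and Taq, extending from an upstream primer, cleaves it and separates the fluorescein from the quencher. The signal therefore depends on three matching sequences, the two primer sites and the probe site between them.

Larger, more varied genomes do offer somewhat more places for primers to misbind, so could a stray product light up a tube? It would have to amplify efficiently at 60 °C within 28 cycles and also happen to contain a close match to the probe. An extra megabase or so adds only about a fifth to the sequence available, leaving that coincidence extremely unlikely. A nonspecific product might show on a gel or with an intercalating dye, but it would leave your probe intact.

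Your isolates' tubes will look dark in both duplicates, with at most the same faint background as the no-template and stx-negative controls. Only the positive controls will glow clearly green.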